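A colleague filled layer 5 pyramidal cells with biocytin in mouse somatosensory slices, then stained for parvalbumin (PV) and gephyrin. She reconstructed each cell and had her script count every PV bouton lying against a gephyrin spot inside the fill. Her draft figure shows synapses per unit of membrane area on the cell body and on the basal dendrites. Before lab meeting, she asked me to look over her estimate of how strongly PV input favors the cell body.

These counts arise in two stages: a synapse forms, and then it holds enough gephyrin to be seen. The second stage fails for roughly a fifth to a third of somatic PV synapses, but only about a tenth of dendritic ones. Her ratio is therefore probably 10–25% too low, and sharper images would not restore what her rule discards.

I recommended staining new filled cells for PV, VGAT and GABA-A receptor α1. She should accept a touching PV bouton when it contains VGAT and lies within 0.15 µm, edge to edge in 3D, of a receptor punctum on that cell's surface. Gephyrin should have no vote. Her figure should show all contacts beside the confirmed ones.

The completeness of α1 labeling is unestablished, so she also needs separate somatic and dendritic detection rates, ideally from synapses identified by electron microscopy. She can then subtract chance matches, estimated by shifting the receptor channel, and divide by each rate. My rough percentages rest on limited evidence and should not be used to rescale her existing figure.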